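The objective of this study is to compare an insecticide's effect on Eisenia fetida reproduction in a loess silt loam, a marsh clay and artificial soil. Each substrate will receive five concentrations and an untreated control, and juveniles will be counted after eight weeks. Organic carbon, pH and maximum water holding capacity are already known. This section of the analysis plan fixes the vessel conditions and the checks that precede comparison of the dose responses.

Moisture will be standardized by suction. A shared 60% of capacity could leave the clay at tens of times the artificial soil's suction, confounding insecticide sensitivity with water shortage.

Three cores per substrate, packed as for testing, will be saturated and drained stepwise from pF 0 to at least 2.5, where pF is log10 of suction h in hPa. Volumetric contents will be fitted by least squares to θ = θr + (θs − θr)/[1 + (αh)^n]^(1 − 1/n), estimating residual content θr, saturated content θs and shape parameters α and n.

All substrates will be set to the pF that artificial soil reaches at 55% of capacity, anticipated to be 1.6. Added water, counting dosing solution, will equal dry mass × (target θ × water density/dry bulk density − initial gravimetric content). Natural soil settings of roughly 65–80% of capacity are intended and will be recorded.

Final watering will follow mixing. Spare vessels without worms must be within 10% of target water content on day two. As few soils underpin this target, control juvenile counts will be compared first. Toxicity may still differ between substrates.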